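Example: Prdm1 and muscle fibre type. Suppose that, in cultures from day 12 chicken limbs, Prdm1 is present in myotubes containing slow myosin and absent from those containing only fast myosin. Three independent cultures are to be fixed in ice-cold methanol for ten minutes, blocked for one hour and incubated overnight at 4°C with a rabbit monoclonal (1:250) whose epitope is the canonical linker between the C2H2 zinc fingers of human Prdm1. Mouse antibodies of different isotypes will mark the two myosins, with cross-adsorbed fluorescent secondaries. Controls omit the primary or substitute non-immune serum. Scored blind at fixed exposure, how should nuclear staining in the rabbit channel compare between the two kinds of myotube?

The expected pattern, bright nuclei in slow myotubes and dark nuclei in fast-only myotubes, requires that the rabbit antibody report Prdm1 and little else. Using an antibody against a human protein in chicken is not in itself a serious concern, since the zinc finger region is well conserved and monoclonals often work across species. What matters is whether this particular epitope is unique.

The canonical linker between C2H2 fingers is the short sequence TGEKP and its close variants. It occurs in hundreds of vertebrate zinc finger proteins, often several times per molecule, including widely expressed nuclear factors of the Sp and KLF families. An antibody recognising it will bind these proteins through its ordinary antigen-binding site, so blocking and dilution will not separate them from Prdm1. Methanol fixation should leave such a linear epitope available. For the contrast to survive, Prdm1 would have to supply a substantial share of all the accessible linkers in a nucleus, whereas one transcription factor probably supplies a few per cent at most, as a rough estimate. Dependence on flanking residues unique to Prdm1 could rescue specificity, but nothing in the stated epitope suggests it.

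The controls cannot reveal this problem. Omitting the primary tests the secondaries, and non-immune serum tests general immunoglobulin sticking. Both can be clean while the monoclonal binds many unintended proteins.

Nuclear staining should therefore be present and broadly similar in slow and fast-only myotubes, and probably in neighbouring mononucleated cells too, despite the real difference in Prdm1. Reading this as Prdm1 expression in both fibre types would be wrong. The comparison needs an antibody against a region unique to Prdm1 and conserved in chicken, validated by loss of staining after knockdown. In situ hybridisation for Prdm1 combined with myosin staining would provide an independent check.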